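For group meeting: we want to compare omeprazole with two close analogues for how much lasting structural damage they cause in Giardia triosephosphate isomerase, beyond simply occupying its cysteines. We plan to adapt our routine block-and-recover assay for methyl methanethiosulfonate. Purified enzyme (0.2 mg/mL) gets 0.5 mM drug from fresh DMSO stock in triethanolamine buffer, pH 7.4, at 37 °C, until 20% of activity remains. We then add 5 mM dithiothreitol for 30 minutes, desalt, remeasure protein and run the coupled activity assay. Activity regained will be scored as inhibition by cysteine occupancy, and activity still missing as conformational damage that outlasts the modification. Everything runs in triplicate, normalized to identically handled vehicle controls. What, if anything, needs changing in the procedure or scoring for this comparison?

Omeprazole needs to rearrange into its thiol-reactive form, which happens slowly at pH 7.4, and your analogues may activate at different rates. Taking each to 20% residual activity largely handles that, while identically handled vehicle controls account for ordinary decay during the different incubations. Dithiothreitol is in tenfold excess over drug, and desalting limits carryover into the coupled assay.

The scoring then assumes that dithiothreitol removes every adduct. That is reasonable for methyl methanethiosulfonate, which leaves a tiny methylthio group on a disulfide. Activated omeprazole also forms disulfides, but its adduct is much bulkier and could be shielded from reductant in the folded or aggregated protein. Prolonged incubation with a benzimidazole sulfoxide could also give side products that aren't reducible disulfides. Excess reductant doesn't guarantee removal in either case, and your vehicle controls cannot test it.

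Activity still missing could therefore come from enzyme that has lost the drug but remains damaged, or from enzyme that still carries it. Those are exactly the explanations you want to separate. Because the analogues' substituents could alter adduct accessibility and chemistry, a ranking of apparent damage might really be a ranking of how hard each is to remove. Longer reduction alone wouldn't settle this, since a resistant adduct also produces a recovery plateau.

I would keep the procedure but add intact-protein mass spectrometry for each drug and vehicle, before reduction and on the same desalted sample you assay afterwards. Use no further reductant in preparing those samples, since it could strip adducts that were present during the activity measurement. The first sample shows that you can detect the modification, and the second shows whether it has gone.

Score missing activity as damage outlasting the modification only where the enzyme has returned to its unmodified mass, or where the remaining modification is too scarce to explain the loss. Otherwise, report it as dithiothreitol-resistant inactivation and leave that compound out of the structural damage ranking.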